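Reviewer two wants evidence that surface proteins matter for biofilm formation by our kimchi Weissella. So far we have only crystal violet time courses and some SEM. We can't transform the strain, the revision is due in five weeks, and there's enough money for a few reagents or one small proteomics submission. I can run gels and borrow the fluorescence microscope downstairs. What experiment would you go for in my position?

I'd do a proteinase K experiment, shaving intact cells and testing whether they still attach. It is cheap, needs no genetics, and should take two to three weeks.

Wash the cells, resuspend in PBS at an OD600 of about 1, and treat with 0.1 and 1 mg/mL proteinase K for 30 to 60 minutes at 37 °C. Stop with 1 mM PMSF, wash twice, and match the densities. Include buffer-only and PMSF-inactivated enzyme controls, handled identically. Measure attachment after one to two hours by crystal violet, keeping it short because cells replace their surface proteins. Plate for viable counts to show that you haven't simply killed them.

Alongside that, grow biofilms with 0.1 mg/mL enzyme present from inoculation, with a growth curve, since the reviewer asked about formation. MRS is rich in peptides and acidifies, which weakens the enzyme, so check activity on milk agar before trusting a negative. Also treat washed, mature biofilms for two hours in buffer. Use three independent cultures throughout, and take SYTO 9 images downstairs to quantify coverage.

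Mature biofilms can stain darker after protease, possibly because loosened cells stay attached and take up more dye. Unchanged or higher staining therefore doesn't rule out a role for proteins, so check it against your images. If the film stays put, try DNase I, since extracellular DNA may be holding it together.

Run a gel of concentrated surface extracts from shaved and mock-treated cells to show that bands disappear. If proteinase K harms viability, try trypsin. If it has no effect, try stripping noncovalently bound proteins with 5 M lithium chloride, again checking survival. If your medium contains sucrose, include a condition without it, because many Weissella make enough dextran to mask a protein contribution.

I'd only pay for proteomics if the reviewer wants named candidates, since a list of proteins doesn't demonstrate function. In the response, explain that the strain can't be transformed and, if the results support it, claim that protease-sensitive surface proteins contribute to biofilm formation.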